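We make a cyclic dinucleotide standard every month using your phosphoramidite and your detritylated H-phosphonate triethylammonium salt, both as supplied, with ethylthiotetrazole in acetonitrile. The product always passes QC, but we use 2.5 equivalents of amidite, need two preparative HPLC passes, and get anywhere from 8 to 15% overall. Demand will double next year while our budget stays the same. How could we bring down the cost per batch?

I would work on the coupling first. Needing 2.5 equivalents suggests that amidite is being wasted, and its byproducts may also be forcing the second HPLC pass.

1. Try treating the salt with acid and pyridine, even though it has no trityl group. These salts can dissolve poorly in acetonitrile, which changing the activator won't fix. If your protecting groups tolerate acid, dissolve it in dichloromethane (12 mL per mmol) and add 10 equivalents of water and an equal solvent volume of 6% dichloroacetic acid in dichloromethane. After 10 minutes, add 18 equivalents of pyridine and evaporate without washing. Dry as below and omit the ethylthiotetrazole, as residual pyridinium dichloroacetate probably does its job.

2. Dry both building blocks, since the salt holds water and each mole destroys a mole of amidite. Coevaporate each three times from anhydrous acetonitrile, leave under high vacuum overnight (but use treated material promptly), and use solvent below 30 ppm water. Then try 1.3 to 1.5 equivalents at about 0.1 M. If the untreated salt dissolves freely, drying may be enough.

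3. Check the cyclization if coupling is good but yield stays low. Use about 3 to 3.5 equivalents of the chlorophosphate DMOCP in dry pyridine, with the dimer at 10 to 20 mM to limit oligomers.

4. Purify the protected cyclic product on silica with methanol in dichloromethane. Removing monomer debris here gives you a good chance of needing only one HPLC pass. If the troublesome impurities arise during deprotection, use anion exchange or a C18 cartridge afterwards instead.

The gain depends on your substrate, so run three 25 mg couplings with 1.4 equivalents of amidite: one as supplied, one dried, and one treated and dried with no added activator. Oxidize samples after 20 minutes and compare them by LC-MS, aiming for over 90% conversion. On the next full batch, also measure product recovery across each HPLC pass, because two passes at 70% lose half your material.

The surest saving is to make larger batches less often, since labor and QC barely increase with scale. If your stability data allow, make it quarterly and store lyophilized aliquots at −20 °C or below. Scale up in stages, compare the impurity profile with a retained lot, and ask for annual pricing on single-use packs.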